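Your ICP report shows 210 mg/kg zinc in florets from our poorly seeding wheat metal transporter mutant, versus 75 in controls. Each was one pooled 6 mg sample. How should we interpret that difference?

Treat it as a promising lead. A 2.8-fold difference is well beyond normal instrument error, but one pool per genotype gives no estimate of variation, and it cannot show that zinc causes the poor seed set.

I would consider three explanations:

1. The florets may differ in development. Those that fail to set grain gain little dry matter and have no grain to draw zinc away, so high zinc could be a consequence of sterility. This is my first suspicion if you sampled after flowering, and sampling before anthesis avoids it.
2. The mutant may really accumulate zinc, which is plausible for a transporter defect. In wheat lacking all MTP1 copies, for example, the stem nodes stop holding back surplus zinc, which can sterilise anthers and carpels even in ordinary compost. Zinc should then be higher per floret as well as per kilogram, even before flowering.
3. Contamination or weighing error may have contributed. The whole difference is only about 0.8 micrograms of zinc, which gloves or tools could supply, and static makes 6 mg awkward to weigh.

The quickest check is to look at the other elements and the digestion blanks from that run. If most elements rose similarly, suspect the dry weight or tissue composition. If zinc rose alone, that suggests real accumulation or contamination, with high or erratic blanks favouring the latter.

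For the repeat, take five or six plants per genotype, ideally with wild-type siblings as controls, and keep each plant separate. Collect florets from the middle of the ear just before anthesis, count them, and aim for 20 to 50 mg dry weight per sample. Use plastic or ceramic tools and acid-washed tubes, and include three blanks and a plant reference material at a similar mass. Add flag leaves to see whether the effect is plant-wide. If material is scarce, keep the replication and use smaller samples with a microbalance and ICP-MS.

Leave some ears for pollen staining and grain counts. If the difference holds, analyse anthers separately and test whether lowering the zinc supply improves fertility. For an MTP1 knockout, halving soil zinc is unlikely to be enough, so grow root-washed seedlings in sand and perlite with 0.005 micromolar zinc in the feed.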